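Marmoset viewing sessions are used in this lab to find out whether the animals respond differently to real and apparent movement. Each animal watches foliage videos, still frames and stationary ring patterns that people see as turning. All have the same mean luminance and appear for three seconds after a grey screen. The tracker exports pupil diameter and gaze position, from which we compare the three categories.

Most people would first cut the opening second or two as light reflex. However, human pupils can distinguish categories by 350-500 ms, and a brief constriction to illusions looks like dilation if only its recovery is scored.

1. Subtract the prestimulus baseline and average all three seconds in every condition. This matters most, because it retains early differences while the shared response dilutes them only slightly.
2. Plot pilot traces and locate where they separate. The human timing rests on little evidence and may not transfer to marmosets. Brighter onsets may also prolong the reflex.
3. Fit diameter = a + b × time across that divergence, provisionally 400-650 ms, and compare slopes within animals. A negative b exposes constriction hidden by a near-zero mean.
4. Show full traces with prespecified means before and after two seconds, and state whether omitting the first second alters the conclusion. Long averages weaken transients.
5. Include non-illusory rings matched for luminance, colour, shape, contrast and spatial frequency, and compare gaze stability. A dip alone cannot establish that an animal sees movement.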